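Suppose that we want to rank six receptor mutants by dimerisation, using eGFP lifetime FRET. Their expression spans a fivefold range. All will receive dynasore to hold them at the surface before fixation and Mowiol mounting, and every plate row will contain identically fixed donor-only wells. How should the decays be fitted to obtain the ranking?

Fixation can shift eGFP's lifetime, but the identically fixed references allow for that.

More troubling is that specimens of unequal brightness share an additive. Any light it gives off is assigned to the label, and matters most where the label is faint. Enzyme-activated tumour probes pose a similar problem: unwashed, intact probe glows enough to suggest activity in normal tissue.

Dynasore is such an additive, and its fluorescence happens to decay quickly. Poorly expressed mutants would have the shortest lifetimes and could be ranked as the best dimerisers.

Fitting must therefore wait for a test of the drug, which can survive processing, disperse through mountant and shift apparent lifetime from about 2.0 to 0.7 ns. Treated references cannot reliably correct this, and a biexponential fit may call the drug an interacting donor population. Prepare cell-free, untransfected and donor-only blanks, with and without dynasore. Estimate its photon share as drug-dependent counts in untransfected cells divided by total counts for the dimmest mutant. Since 15% mimics 10% FRET, replace the drug unless the bias is well below the differences sought. Then fit mean lifetimes, confirming that acceptor anisotropy also declines.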